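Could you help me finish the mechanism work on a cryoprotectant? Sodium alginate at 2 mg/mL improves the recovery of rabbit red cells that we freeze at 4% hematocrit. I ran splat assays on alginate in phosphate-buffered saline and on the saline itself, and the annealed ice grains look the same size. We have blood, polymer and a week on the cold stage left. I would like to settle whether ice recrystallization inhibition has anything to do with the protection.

Spend the week measuring ice growth with the red cells present. An additive that does nothing in buffer can still inhibit recrystallization in a cell suspension, so your comparison cannot yet exclude the mechanism.

1. Wash the cells and prepare four groups: saline, alginate in saline, cells in saline, and alginate plus cells. The cells-only group shows whether cells simply obstruct the ice.
2. Keep alginate at 2 mg/mL and match hematocrit between the two cell groups. Include your working 4%, with a series around it, such as 2% and 8%.
3. Drop 6 μL from about 1.5 m onto a slide at −78 °C. Anneal at −8 °C for 20 minutes.
4. Under polarized light, average the sizes of the ten largest crystals per field to get G. Run at least three independent replicates.
5. Calculate G(alginate + cells)/G(cells) and G(alginate)/G(saline). Inhibition is cell-dependent if the first ratio is clearly below both one and the second ratio. Test the interaction in a two-way analysis of variance on log G.
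6. Confirm with a sandwich assay on all four groups. Add sucrose to 60% by weight, freeze 6 μL rapidly between slides, and image every two minutes for 50 minutes at −8 °C. Look for slower growth in the combination.

If only the combination is active, report inhibition in the presence of cells that may contribute to protection. Smaller grains would not prove the cause of better recovery, especially if they appear only above 4%. An alginate-plus-lysate sample would help show whether released cell contents are responsible. If the combination is also inactive at 4%, your case against the mechanism becomes much stronger.

Evidence for this effect is narrow, and alginate may not show it. Until you have checked, write that alginate alone showed no detectable inhibition and that activity with cells remains untested.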